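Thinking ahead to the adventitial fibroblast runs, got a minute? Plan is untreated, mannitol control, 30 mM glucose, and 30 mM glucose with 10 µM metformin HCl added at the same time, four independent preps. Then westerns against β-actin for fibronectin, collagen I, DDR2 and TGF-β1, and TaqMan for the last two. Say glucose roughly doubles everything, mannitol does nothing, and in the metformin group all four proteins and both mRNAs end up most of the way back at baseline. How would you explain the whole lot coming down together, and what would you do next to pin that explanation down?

Let's draw the arrows first, because these six readouts aren't independent. Glucose can raise TGF-β1, which signals through SMAD2/3 to induce collagen I, fibronectin and more of itself. DDR2 plausibly sits downstream too, and collagen activates it, giving us another possible feedback loop. One interruption could lower everything, and the flat mannitol group argues against an osmotic trigger.

Could we get the same picture from a shared denominator? Metformin would have to raise β-actin substantially, approaching twofold, and do the same to the TaqMan reference. That's unlikely, and a total-protein stain and a reference gene other than actin would settle it. Could the cells simply be sick? At 10 µM we're around therapeutic plasma levels, far below the millimolar doses that usually cause energy stress in culture, so a general shutdown is also unlikely. That low dose does mean we should measure AMPK activation before invoking it.

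So our best explanation is that metformin largely prevents glucose from inducing a TGF-β1-driven fibrotic programme, although falling together doesn't establish the order. We'd start with a time course of active secreted TGF-β1, phospho-SMAD2/3, phospho-AMPK and phospho-ACC, adding a metformin-only arm. Then we'd ask whether SB431542 or a TGF-β neutralising antibody mimics metformin, and whether a modest dose of active TGF-β1 overrides it. Rescue would place metformin at ligand production or activation, while continued suppression would place it at or below the receptor. Next we'd knock down DDR2 in high glucose and express it under metformin. If matrix falls and returns respectively while TGF-β1 stays put, DDR2 belongs between them. Finally, AMPKα1/α2 knockdown tells us whether metformin needs AMPK to do it.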